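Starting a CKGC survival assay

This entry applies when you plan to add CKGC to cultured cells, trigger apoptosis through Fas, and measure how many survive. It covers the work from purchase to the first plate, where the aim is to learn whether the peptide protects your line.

1. Order CKGC N-acetylated and C-amidated. Unspecified ends usually come free, and that form reportedly harms cells badly.
2. Confirm both caps on the certificate, because the known doses apply to capped material.
3. Pretreat with aqueous dithiothreitol for 30 minutes at 37°C, matching it in controls. So prepared, capped CKGC protects at least one T-cell line from Fas.
4. Test uncapped stocks alone first, since toxicity can hide rescue. Shelve any giving under roughly 90% of vehicle viability at your dose.
5. Begin with capped peptide at 400–600 μM, the range protecting that line.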